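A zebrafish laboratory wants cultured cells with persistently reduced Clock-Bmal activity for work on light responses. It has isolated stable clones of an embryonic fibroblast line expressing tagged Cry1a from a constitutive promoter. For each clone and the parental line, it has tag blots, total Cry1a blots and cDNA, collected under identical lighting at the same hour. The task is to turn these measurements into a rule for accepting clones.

Averaged over time, protein equals synthesis divided by the degradation rate constant. Set both to one in parental cells. A clone then contains (e + t)/k, where e is endogenous synthesis, t is transgenic synthesis and k is the degradation constant.

Self-repression lowers e, and losing protective Per proteins may raise k. Whenever k exceeds e + t, protein falls below parental despite abundant transgene mRNA. This mechanism remains unconfirmed, but it means abundance cannot safely exclude clones at any stage.

Instead, test every clone containing full-length tagged protein, and accept those reproducibly repressing a direct target, such as per1b, beyond control variation.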